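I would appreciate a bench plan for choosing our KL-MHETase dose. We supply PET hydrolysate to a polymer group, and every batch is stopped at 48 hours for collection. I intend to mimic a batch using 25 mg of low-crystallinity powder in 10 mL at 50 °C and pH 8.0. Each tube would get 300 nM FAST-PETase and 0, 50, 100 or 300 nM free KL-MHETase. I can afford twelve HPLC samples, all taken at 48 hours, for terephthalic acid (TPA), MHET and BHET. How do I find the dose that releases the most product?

Your twelve endpoint samples are enough, because they fall at your collection time and include FAST-PETase on its own.

Timing becomes a problem when people screen at one time and harvest at another. On dilute powder, mixtures containing free KL-MHETase give purer TPA but less total product at 24 hours, and an intermediate dose only overtakes between 36 and 48 hours. Labs differ in what they find, so each should check its own enzymes at harvest against a control lacking KL-MHETase. Your design does just that. Any early lag will already be counted in the final amount, and a time course would not change your choice.

1. Weigh powder into twelve tubes, three for each dose, and record each actual mass. Use the same lot as your supply batches.

2. Add buffer and bring the tubes to 50 °C. Add the enzymes at your stated concentrations, balancing the volumes with enzyme storage buffer so that only the KL-MHETase varies.

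3. Cap the tubes tightly to limit evaporation, and shake them at the same speed for 48 hours.

4. Stop them in the order you started them. Quench an aliquot from each in an equal volume of methanol, and remove the particles before injection.

5. Quantify TPA, MHET and BHET against their own standards. Correct for the twofold dilution and multiply each molar concentration by 0.010 L to get moles.

6. Add the three amounts, multiply by 192.2 g/mol and divide by that tube's starting PET mass in grams. This is its conversion. Also give the polymer group the purity, which is TPA divided by the same three-product total.

7. Compare the mean conversions, using the spread of the triplicates to judge the differences. Use the top-converting dose for your supply batches, and where two are indistinguishable, take the one that uses less enzyme.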